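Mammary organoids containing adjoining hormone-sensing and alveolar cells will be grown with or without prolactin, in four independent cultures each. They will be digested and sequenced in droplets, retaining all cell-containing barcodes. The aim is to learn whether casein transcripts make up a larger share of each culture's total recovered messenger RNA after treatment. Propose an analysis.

Joined units are being read as individuals, so some groups may be recorded as one. In digested epithelia, neighbors that probably remain attached can bring doublet estimates to roughly 30%, beyond the loading-based rate. A cluster with both lineages' markers would thus need comparing with a synthetic mixture before being named.

That error requires a conclusion about which cell owns a transcript, or how many cells there are. This question concerns culture-wide totals. Two cells' transcripts enter the same sum whether they carry one barcode or two.

The ordinary pooled analysis is therefore right, with no added doublet tests. Sum raw counts across barcodes for each culture, normalize for library size, and compare casein expression between treatments, using the four cultures per group as replicates.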